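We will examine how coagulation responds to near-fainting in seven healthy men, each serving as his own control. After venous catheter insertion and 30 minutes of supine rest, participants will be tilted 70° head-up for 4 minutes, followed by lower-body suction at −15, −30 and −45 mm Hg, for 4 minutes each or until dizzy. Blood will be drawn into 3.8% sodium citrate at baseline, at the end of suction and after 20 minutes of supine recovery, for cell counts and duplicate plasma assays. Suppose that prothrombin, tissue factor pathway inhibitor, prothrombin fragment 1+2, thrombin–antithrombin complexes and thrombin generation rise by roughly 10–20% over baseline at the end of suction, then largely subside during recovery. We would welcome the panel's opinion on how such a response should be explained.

A plasma concentration can rise because more protein enters or because water leaves. Tilt and suction raise capillary pressure in the legs, filtering out water while retaining cells and large proteins. A 10–20% rise requires a plasma volume loss of only 9–17%, roughly what up to 16 minutes of this stress should produce. Lying down reverses most of it over about 20 minutes.

Genuine activation through sympathetic stimulation or venous stasis is possible, but should raise fragment 1+2 and thrombin–antithrombin complexes disproportionately. Here precursor, inhibitor and products rise together. Prothrombin cannot be synthesized that quickly, and activation would consume it. Newly formed fragment 1+2, with a half-life of roughly 90 minutes, should also outlast recovery. Greater thrombin generation measures capacity in the tube and can follow from concentrated prothrombin.

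The response is therefore best explained by reversible hemoconcentration, with no evidence of additional thrombin formation in the body. Plasma volume change should be calculated from hemoglobin and hematocrit, checked against albumin, and used to correct each man's concentrations. A hematocrit rise from 44% to about 47.5% would concentrate plasma proteins by roughly 15%. Only marker increases exceeding this correction would support activation, and little or none is expected to remain.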